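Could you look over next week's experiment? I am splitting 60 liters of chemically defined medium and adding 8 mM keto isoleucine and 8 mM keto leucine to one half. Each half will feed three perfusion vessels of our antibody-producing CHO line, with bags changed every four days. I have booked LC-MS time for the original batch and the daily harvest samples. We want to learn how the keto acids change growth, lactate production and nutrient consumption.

Add both finished media to your LC-MS booking, and quantify their riboflavin before you inoculate. Keto isoleucine near your dose can remove half or more in fresh medium, and keto leucine may contribute. That estimate rests on little evidence, so you need your own values. Sampling only the original batch would credit the missing vitamin to your cells.

Use standard addition or labeled riboflavin to exclude ion suppression, and record pH, osmolality and keto acid concentrations. Thiamine is a lower priority, since its level barely moves even when adducts form.

Next, hold cell-free portions under your storage, four-day feed and vessel conditions. Assay them again and set the bag life accordingly.

If the media differ beyond assay variability, try last-minute addition or a separate keto acid feed, with light excluded. Neither fix is proven, so measure afterward.

For steady-state consumption, multiply each vessel's own inlet-minus-outlet difference by its perfusion rate, subtract chemical loss in the vessel, and divide by viable density. Finally, because riboflavin supports respiration, see whether restoring it alters any growth or lactate effect.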